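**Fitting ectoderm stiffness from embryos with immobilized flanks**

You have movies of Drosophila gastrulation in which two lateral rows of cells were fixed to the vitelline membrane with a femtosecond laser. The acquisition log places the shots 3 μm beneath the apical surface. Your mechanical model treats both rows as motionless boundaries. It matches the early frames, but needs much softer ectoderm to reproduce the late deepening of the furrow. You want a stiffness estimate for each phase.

**Likely cause:** The boundaries may have detached. Shots placed 2–5 μm under the tissue surface produce a temporary restraint, which opposes the pull and then gives way. Attachment throughout invagination requires a focus at the junction of epithelium and membrane. A model that keeps a released row fixed can misread the recovered movement as softening.

**What to do:**

1. Before fitting, make a kymograph across each row, covering the entire movie. Early stillness proves little, since lateral ectoderm only starts its main shift about six minutes after ventral cells lose 20% of their apical area.
2. Mark when the treated cells resume ventral travel, separately for left and right. One freed side can allow late invagination.
3. Hold each boundary fixed only until its observed release. Then free it or end the fit.
4. If you need constrained late frames, prepare new embryos with the focus at the junction, following its curvature. Correct depth before touching power.

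**Caution:** No measured curve converts depth into holding time, so read release from each movie. Even well-placed anchors can tear away.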